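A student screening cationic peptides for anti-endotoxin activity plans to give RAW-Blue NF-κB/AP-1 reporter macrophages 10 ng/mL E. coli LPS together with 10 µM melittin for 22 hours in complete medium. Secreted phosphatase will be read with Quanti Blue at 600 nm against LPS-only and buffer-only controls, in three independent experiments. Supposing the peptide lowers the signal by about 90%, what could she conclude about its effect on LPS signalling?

A 90% drop looks like strong inhibition of LPS signalling, and cationic peptides can indeed bind and neutralise LPS. However, the reporter needs living cells to make and secrete phosphatase, and melittin lyses mammalian cells at roughly 1 to 5 µM. Serum gives some protection, but 10 µM for 22 hours will probably kill most of the macrophages, many before they have made any reporter. That alone could produce the entire drop in all three experiments, and neither control would reveal it. She therefore cannot conclude that signalling was inhibited. Cell death is the likelier explanation, so she should titrate melittin downwards, measure viability in parallel and interpret only doses that leave the cells intact.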